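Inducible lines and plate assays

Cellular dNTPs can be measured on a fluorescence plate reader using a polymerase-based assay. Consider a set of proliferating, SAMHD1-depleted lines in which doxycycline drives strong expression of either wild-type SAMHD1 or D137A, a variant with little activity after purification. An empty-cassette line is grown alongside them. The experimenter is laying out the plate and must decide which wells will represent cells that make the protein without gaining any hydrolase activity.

Those wells need an additional line expressing a catalytic-site mutant, such as D207N, at the same protein level. D137A is unsuitable because its defect lies in allosteric activation, and such mutants can still consume dNTPs when overexpressed, however inert they appear after purification. Treat it as a test sample, and expect a pool below that of the empty cassette but above that of wild type. Findings vary among laboratories and may not extend to weak induction, so first run a trial plate with all four lines at your intended doxycycline dose.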